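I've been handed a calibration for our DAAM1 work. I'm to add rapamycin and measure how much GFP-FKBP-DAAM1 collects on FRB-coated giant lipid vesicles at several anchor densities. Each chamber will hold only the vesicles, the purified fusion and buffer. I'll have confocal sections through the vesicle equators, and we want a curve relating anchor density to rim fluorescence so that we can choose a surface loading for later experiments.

I recognize this fusion as the one that hardly responds to rapamycin alone in HeLa cells. There, the intact actin network limits its movement, and adding latrunculin A lets it reach the membrane anchor. Whether the filaments bind it, obstruct it or hide its tag, the problem requires actin.

My chambers contain vesicles, purified protein and buffer. There is no network to restrain the fusion and nothing for latrunculin to act on, so ordinary rapamycin addition is the right approach.

I'll hold the fusion concentration constant, image each vesicle preparation before treatment, and add rapamycin to 1 µM. I'll follow the rim signal until it levels off, keeping the laser power and detector settings the same throughout. Matching chambers with vehicle will show how much protein sticks to the vesicles without dimerization. After subtracting the surrounding solution's contribution and that nonspecific signal, I'll plot plateau rim intensity against anchor density and choose our working density from that curve.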